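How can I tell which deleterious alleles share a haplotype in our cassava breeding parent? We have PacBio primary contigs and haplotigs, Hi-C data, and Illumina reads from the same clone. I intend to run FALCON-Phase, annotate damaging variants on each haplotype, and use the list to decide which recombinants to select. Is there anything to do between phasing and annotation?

First compare combined length and heterozygous k-mers before and after phasing, using Merqury with your Illumina reads on unzip-style primaries plus haplotigs. Tally unplaced haplotigs separately. Default placement trims unaligned ends and can drop tens of megabases, and a discarded allele never reaches your list. The evidence is one cassava assembly, so yours may differ.

If unique sequence holds steady, annotate. If it disappears with the ends, edit coords2hp.py to keep whole haplotigs and confirm its return. Rescued ends have uncertain position and phase, so select on their alleles only with spanning-read support.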